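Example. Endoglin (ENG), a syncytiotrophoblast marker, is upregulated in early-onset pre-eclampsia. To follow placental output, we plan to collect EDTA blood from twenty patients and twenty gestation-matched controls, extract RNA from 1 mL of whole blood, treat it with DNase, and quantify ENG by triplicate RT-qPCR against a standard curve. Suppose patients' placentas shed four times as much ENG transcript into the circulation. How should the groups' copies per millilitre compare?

I picture an ENG transcript leaving the syncytiotrophoblast inside a shed vesicle. It drifts through maternal blood, sheltered from ribonucleases, and is drawn into the EDTA tube. While it waits on the bench it could decay, but its membrane should protect it reasonably well for a few chilled hours, so I doubt that handling would erase a fourfold difference.

Then the lysis buffer arrives, and my transcript suddenly has company. That millilitre holds several million leukocytes, including roughly half a million monocytes, which express ENG themselves. They have stayed alive during the wait, possibly adjusting their expression, and now release all their RNA. DNase leaves those messages intact, and my primers cannot tell them from placental ones.

Could that background be small enough to ignore? At even one to ten copies per monocyte, I roughly estimate hundreds of thousands to millions of copies per millilitre, against perhaps hundreds to thousands from the placenta. To double the total, a fourfold rise would need the placenta to supply a third of the control signal. If it supplies a generous 1%, the total rises just 3%, which qPCR will not resolve.

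I therefore expect about equal copies per millilitre in the two groups, and any difference would more likely reflect maternal leukocyte numbers or activation. To follow placental output, I would extract from promptly separated, double-spun plasma, measuring a placenta-specific transcript such as CSH1 and a leukocyte transcript such as PTPRC alongside. Even there, maternal endothelial and blood-cell ENG could shrink the difference below fourfold.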